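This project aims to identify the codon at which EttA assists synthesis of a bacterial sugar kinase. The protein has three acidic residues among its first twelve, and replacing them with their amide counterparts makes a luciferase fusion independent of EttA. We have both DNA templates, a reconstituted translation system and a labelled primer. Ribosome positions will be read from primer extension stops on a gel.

Both templates will be translated with buffer, active EttA and ATPase-deficient EttA-EQ2, starting at 5 µM protein. Looking only for a band that EttA clears could miss the site, because ribosomes probably detach at some acidic motifs and leave no toeprint. The mutant can hold them there, although it also arrests some at initiation. We will accept an internal band only if the neutralised template lacks it under the same treatment, and place the P site about 15–16 nucleotides upstream. Because this approach has little validation, single substitutions in the fusion will check the assignment.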